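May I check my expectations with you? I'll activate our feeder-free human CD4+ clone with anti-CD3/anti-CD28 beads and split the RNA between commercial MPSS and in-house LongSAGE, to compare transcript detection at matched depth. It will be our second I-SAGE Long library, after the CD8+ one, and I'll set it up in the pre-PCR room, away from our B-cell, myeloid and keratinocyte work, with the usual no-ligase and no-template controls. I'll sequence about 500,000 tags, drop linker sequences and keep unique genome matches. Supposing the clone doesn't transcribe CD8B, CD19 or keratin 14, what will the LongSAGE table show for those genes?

I start from what SAGE was built for: polyadenylated RNA from cell lines and tissues. It assumes that transcripts carry an NlaIII site and that every amplified ditag comes from the input RNA. A feeder-free clone activated with beads suits it well, since there are no feeders or antigen-presenting cells to contribute foreign transcripts.

My main concern would be the earlier CD8+ library, whose ditags share your primer sites and could introduce CD8B. But one tag in 500,000 requires roughly two parts per million of the library, so a modestly expressed gene would need contamination approaching a percent to appear repeatedly. That is unlikely with pre-PCR separation, and should give product in your no-ligase control. CD19 and keratin 14 have an even poorer route, because stray cDNA from the other work lacks the linkers and would have to enter early, competing with abundant clone cDNA.

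Could sequencing errors create these tags? An abundant tag would have to be nearly identical to one of them, which is rare for 21-base tags.

With clean controls, I expect zero counts for CD8B, CD19 and keratin 14, so they will simply be missing from the table. An isolated singleton is possible but would not establish expression.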